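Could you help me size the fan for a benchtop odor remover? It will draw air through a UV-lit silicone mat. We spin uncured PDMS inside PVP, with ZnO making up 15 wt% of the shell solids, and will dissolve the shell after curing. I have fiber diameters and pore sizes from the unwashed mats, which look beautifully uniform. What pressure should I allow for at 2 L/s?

Those pores may vanish. ZnO in a shell surrounding liquid silicone can leave a virtually sealed film after washing, however good the initial fibers look.

Respin without ZnO, cure at 100 °C for 24 hours, and rinse in ethanol three times. Afterwards, attach the particles from isopropanol (0.1–0.35 mg/mL ZnO, totaling 4–14% of mat mass) using two hours of 365 nm illumination at 5 mW/cm². This order usually preserves airflow.

Measure flow against pressure on several rinsed, dried mats, then read off the pressure at 2 L/s divided by your filter area.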